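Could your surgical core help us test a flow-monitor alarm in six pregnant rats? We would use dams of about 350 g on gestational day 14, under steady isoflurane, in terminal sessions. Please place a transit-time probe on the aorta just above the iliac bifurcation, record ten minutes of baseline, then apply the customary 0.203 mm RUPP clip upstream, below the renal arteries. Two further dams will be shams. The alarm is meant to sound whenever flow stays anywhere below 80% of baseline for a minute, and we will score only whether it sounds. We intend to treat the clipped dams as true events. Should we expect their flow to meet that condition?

The clip is known for lowering uterine perfusion pressure, whereas the alarm responds to aortic flow, so the link between them deserves checking. A mild narrowing can leave resting flow almost unchanged. Here, however, an aorta well over a millimetre wide is flattened into a gap of about 0.2 mm, part of which is occupied by its own walls. That is a severe stenosis, and the customary reduction in downstream pressure is roughly 40 percent.

Dilation in the hindquarters could restore some flow. To hold it at 80 percent of baseline with pressure at about 60 percent, downstream resistance would have to fall by about a quarter. That is possible in principle, but isoflurane already dilates vessels and blunts autoregulation, and compensation would have to be nearly immediate to prevent even one qualifying minute. Adaptation over subsequent days is irrelevant in a terminal session.

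The ovarian arteries can sustain uterine perfusion when left unclipped, which is why the full RUPP procedure restricts them too. Their contribution reaches the uterus without passing through this probe, so it would not conceal the fall in aortic flow. The probe sits downstream of the clip on the same vessel and measures volume flow directly. Steady anaesthesia, the baseline recording and the shams cover drift and handling reasonably well. Variation in the depth of the fall matters little, because any sustained value below the threshold counts.

The clipped dams should therefore be expected to meet the condition, with fairly high confidence, and the test can go ahead as designed. Retaining the raw flow traces will allow any silent alarm to be distinguished from a badly seated clip.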